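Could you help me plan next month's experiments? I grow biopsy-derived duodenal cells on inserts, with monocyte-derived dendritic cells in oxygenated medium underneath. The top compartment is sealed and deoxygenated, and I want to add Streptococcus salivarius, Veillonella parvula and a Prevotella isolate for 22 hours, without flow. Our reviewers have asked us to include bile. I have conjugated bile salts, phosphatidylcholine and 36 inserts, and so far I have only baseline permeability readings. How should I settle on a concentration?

In cultures like yours, damage from bile and damage from bacteria need not add up. Each can ruin a hypoxic monolayer separately while the pair leaves it healthy, so a sterile tolerance test could steer you away from the right concentration.

Give all 36 inserts dendritic cells. Use 32 for hypoxic quadruplicates of 0, 2, 4 and 8 mM bile salts, with and without your three strains. Include one part phosphatidylcholine per four parts bile salt. The remaining four are sterile duplicates at 0 and 4 mM in air, to show what oxygen changes.

At 22 hours, collect live/dead images, Lucifer Yellow permeability, basal cytokines and strain-specific viability qPCR. Accept doses whose bile-plus-bacteria inserts match the sterile, bile-free hypoxic inserts within replicate variation. Inserts given just one component help explain the outcome, but cannot disqualify a dose.

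Take the accepted dose nearest 4 mM, the fasting level, and resist halving it untested, because bile restrains bacterial growth. This protection has little replication behind it, so confirm it with each donor you use.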